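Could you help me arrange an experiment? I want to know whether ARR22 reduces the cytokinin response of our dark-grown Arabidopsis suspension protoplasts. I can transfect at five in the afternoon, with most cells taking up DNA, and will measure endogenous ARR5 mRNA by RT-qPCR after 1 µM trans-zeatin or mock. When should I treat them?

Your timetable invites a long pause between transfection and stimulus. That matters when the thing being measured piles up during the pause, because a fresh response must then stand out against old product. This is probably why an overnight rest hides most induction of an ARR5 luciferase reporter in these cells. Such live assays need readings from about hour six, along with added ARR2 to enlarge the response.

You, however, are measuring the cells' own transcript. Stored luciferase contributes nothing to that measurement, and endogenous transcripts respond much the same at sixteen hours as at six.

So let the cells rest overnight and treat them at nine the next morning. Split the ARR22 and empty-vector transfections between zeatin and mock, harvest them after the same interval, and compare induction against your usual reference genes.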